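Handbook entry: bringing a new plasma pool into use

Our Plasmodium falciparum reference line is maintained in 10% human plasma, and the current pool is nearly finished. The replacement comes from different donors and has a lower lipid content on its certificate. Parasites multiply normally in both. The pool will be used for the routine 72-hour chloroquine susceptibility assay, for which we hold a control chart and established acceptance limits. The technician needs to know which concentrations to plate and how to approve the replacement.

Keep the usual dilution series and perform the ordinary side-by-side lot check.

Lipid supply calls for a special design when the drug is fosmidomycin. With isoprenoid synthesis blocked, parasites draw on external prenols, probably geranylgeraniol, and even 10% plasma protects enough that delipidation lowers the IC50 roughly threefold. That size is provisional, and neither delipidated plasma nor lipid-rich albumin eliminates salvage. This assay, however, uses chloroquine, which interferes with heme detoxification. There is no block in isoprenoid synthesis for prenols to bypass, so extraction, prenol rescue and kinase knockout controls are unnecessary.

1. Prepare both media at 10% plasma from the same base medium. This leaves the pool as the only intended difference.
2. Divide one synchronized ring-stage culture between them, using the same erythrocytes, hematocrit and starting parasitemia. Stage and inoculum can both affect the measured IC50.
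3. Plate the standard twofold chloroquine series, centered on the historical IC50, from a single stock. There is no salvage-related reason to move the range, and sharing a stock prevents preparation errors from looking like a pool effect.
4. Include drug-free and uninfected wells for each medium. Each curve needs its own full-growth and background signals.
5. Incubate the plates together for 72 hours and read them with the same settings. Keep gassing consistent, because pH influences chloroquine uptake.
6. Fit the curves, confirm both plateaus, and calculate IC50(new)/IC50(old). Repeat on three separate days and take the geometric mean, so that one unusual run does not decide the outcome.
7. Approve the pool if the results meet the established limits, and mark the changeover on the control chart so that later drift can be traced. If it fails, check medium pH, plasma handling and donor antimalarial use, since pools can differ for these ordinary reasons.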